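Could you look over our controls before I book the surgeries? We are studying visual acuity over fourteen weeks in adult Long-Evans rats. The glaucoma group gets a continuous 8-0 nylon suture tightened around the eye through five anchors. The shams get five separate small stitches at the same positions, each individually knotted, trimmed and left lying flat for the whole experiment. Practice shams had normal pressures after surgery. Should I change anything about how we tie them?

Keep tying your shams as you do now. The concern with flat sutures applies to a continuous ring left around the globe, which appears to tighten and can raise pressure within three to five weeks. Such a ring needs conspicuous gaps beneath it. Your five stitches are unconnected, so there is no ring to constrict the eye. Book the surgeries, give both groups the same routine pressure checks, and compare acuity with the shams as well as with baseline, since surgery itself may affect vision.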